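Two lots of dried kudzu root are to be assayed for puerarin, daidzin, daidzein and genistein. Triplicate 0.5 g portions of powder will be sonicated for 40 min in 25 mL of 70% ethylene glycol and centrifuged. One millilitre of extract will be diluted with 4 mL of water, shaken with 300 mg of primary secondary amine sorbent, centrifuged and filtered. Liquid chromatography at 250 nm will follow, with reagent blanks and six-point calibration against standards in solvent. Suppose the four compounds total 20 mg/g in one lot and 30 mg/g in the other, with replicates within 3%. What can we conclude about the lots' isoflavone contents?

Each millilitre of extract represents 20 mg of root, so the reported totals correspond to 0.4 to 0.6 mg of isoflavones, or roughly 1 to 1.5 µmol. The 300 mg of sorbent carries roughly 300 µmol or more of amine. That is an excess of a few hundredfold, which the root's acids and pigments are unlikely to exhaust.

This matters because the analytes are themselves phenols. The amine makes water alkaline, while the 7-hydroxyl groups of puerarin, daidzein and genistein have pKa values of roughly 7 to 8, so they can ionise and bind to protonated sites. The sugars of puerarin and daidzin offer additional hydrogen bonding, and the diluted solvent, only 14% glycol, is a weak eluent. With 0.3 g of sorbent in 5 mL, a distribution coefficient of only about 4 mL/g removes a fifth of a compound, and 17 mL/g removes half. Such modest affinities are quite plausible here.

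Solvent standards never undergo this loss, blanks cannot reveal it, and 3% agreement shows only that it is repeatable. Nor need it cancel between lots, since the four compounds will bind differently and their proportions may differ.

The 20 and 30 mg/g figures therefore describe what survived cleanup and probably underestimate both lots substantially. The second lot is probably richer, but neither the contents nor the 1.5-fold ratio is established. The loss should be measured by running the same diluted extracts without sorbent and by spiking each lot with all four compounds before cleanup. At these concentrations, dilution and filtration alone will probably give the better assay.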